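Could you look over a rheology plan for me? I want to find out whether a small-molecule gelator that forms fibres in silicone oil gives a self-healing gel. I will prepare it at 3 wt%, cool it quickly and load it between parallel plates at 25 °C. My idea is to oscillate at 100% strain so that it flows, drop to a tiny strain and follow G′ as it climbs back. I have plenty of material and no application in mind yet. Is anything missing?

Add a second, much harsher strain. A fibrillar gel in silicone oil can flow at 100% and heal almost completely, yet get back only about a tenth of its measured G′ after prolonged shear at 700%. Seeing G″ rise above G′ does not tell you that the test was demanding.

1. Sweep one portion from 0.01% to 1000% strain at 1 Hz. Pick a probe strain on the linear plateau, usually between 0.01% and 0.1%.

2. Load fresh gel and record its initial G′ at that probe strain.

3. Apply 100% strain, then return to the probe strain. A reasonable schedule to try is 10 minutes of breaking and 50 minutes of rest, repeated three or four times at 1 Hz. Do this on two fresh samples.

4. Repeat on two more at a severe strain. As you have no application to match, 700% is a sensible opening choice. Hold the timings, probe strain and temperature fixed, since longer shearing or shorter rests might enlarge the difference by themselves.

5. For every cycle, calculate recovery as 100 × recovered G′ / initial G′. Using the previous cycle as the denominator conceals losses that build up.

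6. Keep an eye on the rim of the sample. A low reading could mean that the fibre network has been broken down, but it could also come from slip at the plates, a fractured edge or escaped gel. If the severe run recovers much less, repeat it with roughened plates or a different gap. Assign the loss to the gel only if it stays about the same and the rim remains whole.

Since you cannot yet say that this material will meet only gentle deformation, run both levels and report the two recoveries together, each with its strain, shearing time and rest time.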